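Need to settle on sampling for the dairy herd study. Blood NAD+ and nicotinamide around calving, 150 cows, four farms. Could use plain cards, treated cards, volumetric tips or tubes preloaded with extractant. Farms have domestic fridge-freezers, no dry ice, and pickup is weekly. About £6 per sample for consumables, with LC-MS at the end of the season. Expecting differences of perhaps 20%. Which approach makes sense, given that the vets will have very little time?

I'd use preloaded tubes. Immediate quenching matters because NAD+ breakdown produces nicotinamide, distorting both results, and tubes should fit your budget.

Have the vet transfer 100 µL of fresh EDTA blood with a fixed-volume pipette into 900 µL of chilled 40:40:20 acetonitrile, methanol and water containing 0.1 M formic acid, shake for ten seconds, and put it in a cool box. Use barcoded O-ring tubes, weighed before and after to check the volume. Freeze them in a sealed secondary container, with safety approval because domestic freezers aren't spark-free. Collect weekly on freezer packs, then add labelled standards, spin, neutralise with ammonium bicarbonate and store at −80 °C.

Guanidinium-coated cards such as DMPK-B are the best alternative if solvent on farms is unacceptable. Spot a measured volume, dry for about three hours, bag with desiccant and refrigerate. Extract the whole spot after each pickup, since a month in the fridge can cost as much NAD+ as your expected difference. Add two volumes of acetonitrile before freezing water eluates, as any surviving enzymes may raise NAD+ even at −20 °C. Untreated volumetric tips simplify collection, but take much of your budget and don't stop enzymes. Plain cards risk losses larger than your effect.

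First, pilot six cows, comparing immediate processing with a week of farm storage plus transport, and aim for agreement within 10% in either direction for both analytes. Keep aliquots to check season-long stability. Measure haematocrit too, since most blood NAD+ is in cells and packed cell volume shifts around calving, and run each cow's samples in one batch.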